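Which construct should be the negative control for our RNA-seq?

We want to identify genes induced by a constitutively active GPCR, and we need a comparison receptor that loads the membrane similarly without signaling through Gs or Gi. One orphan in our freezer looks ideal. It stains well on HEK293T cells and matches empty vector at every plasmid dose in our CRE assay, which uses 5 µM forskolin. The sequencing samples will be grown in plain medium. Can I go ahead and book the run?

Hold the booking until you have tested that orphan without forskolin. A receptor that activates Gs and Gi together can look neutral at intermediate cyclase stimulation yet raise cAMP in plain medium. Your control would then induce some of the very genes you want, erasing them from the comparison.

Use a forskolin curve to choose submaximal and high doses, perhaps 5 and 50 µM. Titrate the plasmid at both and at zero, keeping total DNA fixed, and express each signal relative to identically treated vector. Stimulation at zero or suppression at the high dose disqualifies it.

Next, look for each activity with its opponent gone. Pertussis toxin at submaximal forskolin can uncover Gs as a rise above vector. Gαs/olf knockout cells can uncover Gi as a fall, but first check that they still respond adequately to forskolin. Include known constitutive Gs and Gi receptors throughout.

How often this cancellation happens is unknown, so your orphan may well pass. If it does, use it, remembering that Gq and G12/13 also affect transcription and need separate tests.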